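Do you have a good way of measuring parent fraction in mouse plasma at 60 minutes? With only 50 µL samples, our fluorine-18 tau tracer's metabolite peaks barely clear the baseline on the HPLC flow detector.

I'd keep your HPLC separation but collect fractions and count them in a gamma counter, which is far more sensitive than a flow detector.

Spin the blood promptly at 4 °C, mix 50 µL of plasma with 100 to 150 µL of ice-cold acetonitrile containing a few micrograms of unlabeled parent, and centrifuge at about 12,000 g for five minutes. Dilute the supernatant with water to no more than the starting organic content of your mobile phase and inject it all through a 1 or 2 mL loop. The added standard marks the parent by UV and reduces adsorption losses, which matter with lipophilic tau tracers.

Collect 30 second fractions throughout the run, allowing for the delay between detector and collector, and count each for one minute, or longer if needed. Subtract background, correct for decay to a common time, and divide parent counts by total recovered counts. About 400 net counts in the parent peak gives roughly 5% counting precision when background is low.

Count the pellet and an aliquot of the injected solution to check extraction and column recovery, aiming for about 90% or better. Fluoride can remain in the pellet or on silica columns, inflating the apparent parent fraction. Also process blank blood spiked with tracer to check for breakdown during handling.

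For many mice, radio-TLC with phosphor imaging is more convenient because the samples run in parallel. Apply the extract as a narrow band, expose for two to four hours, and check once against HPLC that no metabolite travels with the parent. If counts are still too low, take a terminal cardiac sample for 300 to 400 µL of plasma, or pool animals if a group mean will do.

Before using another mouse, try the method on plasma spiked to your expected 60 minute activity, and keep stock doses well away from the counter.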